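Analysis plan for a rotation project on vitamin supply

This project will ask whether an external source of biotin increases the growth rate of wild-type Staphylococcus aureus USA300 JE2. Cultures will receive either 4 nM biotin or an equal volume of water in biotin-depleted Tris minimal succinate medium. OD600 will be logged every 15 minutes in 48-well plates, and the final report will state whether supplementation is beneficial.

The primary outcome will be the ratio of supplemented to unsupplemented doubling time at 30°C. For this strain and medium, that ratio is about two thirds at 30°C but indistinguishable from one at 37°C, so relying on the customary optimum can conceal the benefit.

Because laboratories disagree on the result, we will verify it locally, using one washed, dilute inoculum for triplicates of each treatment at both temperatures. Ratios will be calculated separately and never pooled. We will report no detectable benefit only if the 30°C comparison also shows none.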